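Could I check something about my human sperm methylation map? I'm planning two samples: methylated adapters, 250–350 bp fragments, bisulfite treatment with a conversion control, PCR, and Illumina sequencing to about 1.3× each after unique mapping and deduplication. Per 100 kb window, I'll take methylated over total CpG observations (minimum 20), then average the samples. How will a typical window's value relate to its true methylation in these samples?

Bisulfite makes unmethylated cytosines read as T while methylated ones stay C, so each CpG in each read is a yes-or-no observation from one sperm's DNA. Pooling those across a window estimates its mean methylation. At 1.3×, a single CpG tells you very little, and many are missed, so I'd want to see whether that noise survives pooling.

A typical 100 kb holds roughly 800 to 1,000 CpGs, giving you about a thousand observations per sample, far above your minimum of 20. Neighbours on one fragment are correlated, so let's count only about 400 independent observations. At 75% methylation, the standard error is the square root of 0.75 × 0.25/400, or roughly two percentage points. Averaging two samples brings that to about 1.5. Only poorly mappable windows near your cutoff will be much noisier, and your control covers conversion.

So a typical window's value should closely track its true mean methylation in these two samples, generally within a few percentage points. That is ample to separate substantially hypomethylated windows from the highly methylated bulk.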